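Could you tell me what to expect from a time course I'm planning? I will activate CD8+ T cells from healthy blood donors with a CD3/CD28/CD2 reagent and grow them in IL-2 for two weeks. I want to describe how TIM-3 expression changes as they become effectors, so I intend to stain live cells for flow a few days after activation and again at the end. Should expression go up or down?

Staining live cells is the customary approach, but it sees only the TIM-3 on the outside, and here that can give the wrong direction. Expect surface signal to fall between days 4 and 14, while mRNA relative to 18S rRNA and total protein relative to actin rise markedly. Late effectors keep a larger share of their TIM-3 inside, although that may not account for the entire difference.

Divide each donor's sample at every harvest. Stain one portion as planned, recording forward scatter as a guide to size. From the other, immunoblot equal cell numbers, and calculate TIM-3 both per cell and per β-actin.

Base your interpretation on the per-cell total. If it holds or climbs as the surface dims, flow is not following total expression, and you should look for the internal pool by confocal microscopy. If it moves with the surface signal, flow has the direction right. A rise that appears only after dividing by actin comes from normalization. Present surface and total TIM-3 as two separate results.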